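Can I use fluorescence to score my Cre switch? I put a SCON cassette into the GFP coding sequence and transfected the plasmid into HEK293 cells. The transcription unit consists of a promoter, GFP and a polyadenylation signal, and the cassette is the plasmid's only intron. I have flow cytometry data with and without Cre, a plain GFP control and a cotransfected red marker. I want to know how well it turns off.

Yes. Artificial introns can mislead when their donor splices to a later native exon, removing the rest of the host exon. That requires a downstream acceptor. Your cassette is the only intron, so there is no next exon to join.

Gate on the red marker, subtract background, and divide green fluorescence with Cre by that without it. Allow time for existing GFP to decay. Artificial introns have had mixed effects on expression, so check yours by comparing the Cre-negative sample with plain GFP.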